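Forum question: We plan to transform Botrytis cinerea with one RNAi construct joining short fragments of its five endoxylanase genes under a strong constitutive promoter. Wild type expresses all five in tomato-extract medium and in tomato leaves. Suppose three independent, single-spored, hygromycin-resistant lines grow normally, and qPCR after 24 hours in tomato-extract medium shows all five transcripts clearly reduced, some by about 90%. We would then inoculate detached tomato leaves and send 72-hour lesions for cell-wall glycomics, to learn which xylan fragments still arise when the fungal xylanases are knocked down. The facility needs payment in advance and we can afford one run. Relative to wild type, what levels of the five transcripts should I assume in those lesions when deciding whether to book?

Three independent lines with all five transcripts reduced make a good case that the construct works. Insertion-site accidents are unlikely to repeat three times, single-sporing reduces the worry about untransformed nuclei, and normal growth argues against general sickness. Losing the construct during three days without hygromycin also seems unlikely if it is integrated.

However, your measurement comes from 24 hours in liquid extract, and the sample you would pay for comes from 72 hours in a leaf. What remains of a transcript depends on how fast it is made and how fast silencing removes it. At modest transcription rates, a steady supply of small RNAs can remove most of it. With much stronger induction, that supply can become limiting, especially when each gene is targeted by only a short fragment. Intact cell walls may induce these genes quite differently from extract, and your constitutive promoter will not rise to match.

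Time could even reverse the effect. Early in infection, lower xylanase activity could leave more xylan intact and release less repressing sugar, prolonging the signal to make these enzymes. By 72 hours, wild type may be turning some genes down while your lines are still driving them hard. Individual transcripts could then exceed wild type. That is a risk inferred from the regulation, but expression of all five in both settings does nothing to exclude it.

This matters because secreted enzyme keeps working, and even a modest amount could generate plenty of fragments over three days. You could end up attributing ordinary xylanase products to other enzymes.

For booking purposes, assume no dependable knockdown in the lesions: roughly wild-type levels, with some genes perhaps lower and one or two possibly higher. Hold the payment and run qPCR for all five on 72-hour lesions from the three lines and wild type, normalised to fungal reference genes, freezing matched material for glycomics. Book only if a line remains strongly reduced for all five. I cannot predict each gene, but I think that outcome is less likely than not.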